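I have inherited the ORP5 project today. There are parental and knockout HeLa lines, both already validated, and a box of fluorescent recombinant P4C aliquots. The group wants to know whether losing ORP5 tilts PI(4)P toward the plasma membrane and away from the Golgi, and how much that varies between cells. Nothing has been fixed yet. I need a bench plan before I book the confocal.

I should use a single cold saponin stain and read plasma membrane, Golgi and endosomes together, with a marker for each. My instinct was to add a digitonin arm for the Golgi, but that habit comes from antibodies. SNAP-P4C does not need it, and splitting would cost me the per-cell balance I was asked for.

I will fix for 20 minutes with prewarmed 4% paraformaldehyde/0.2% glutaraldehyde, rinse, and quench in 50 mM ammonium chloride. After a cold PIPES buffer wash, the cells get 45–60 minutes on ice with 5% BSA, 500 nM probe and 0.5% saponin. Three cold washes, a 2% paraformaldehyde post-fix, a quench and a rinse precede mounting.

My readout will be each cell's mean Golgi intensity over its mean plasma membrane intensity, both corrected for background. I can only call that a relative index. Because the supporting evidence is mainly qualitative, I want to see it rise with GSK-A1 and fall with PI4KIIIβ-IN-10, each at 100 nM for 30 minutes, before comparing the lines.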